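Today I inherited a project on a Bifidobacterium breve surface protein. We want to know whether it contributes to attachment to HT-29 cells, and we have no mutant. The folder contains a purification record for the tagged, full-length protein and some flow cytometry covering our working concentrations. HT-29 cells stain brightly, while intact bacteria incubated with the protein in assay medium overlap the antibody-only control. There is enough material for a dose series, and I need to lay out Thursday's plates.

Adding the whole protein and looking for reduced attachment is the usual first move. That misleads when the protein also grips bacteria and ties them to the cells, in which case I would need a fragment that binds only the host. Here the bacteria stain at background, so truncation is unnecessary. I will add 0.1–10 µg/ml with the bacteria for an hour, divide bacteria per cell by an irrelevant-protein control to get R, and report 100 × (1 − R) as percent inhibition. If nothing changes, I will examine dose and redundant adhesins.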